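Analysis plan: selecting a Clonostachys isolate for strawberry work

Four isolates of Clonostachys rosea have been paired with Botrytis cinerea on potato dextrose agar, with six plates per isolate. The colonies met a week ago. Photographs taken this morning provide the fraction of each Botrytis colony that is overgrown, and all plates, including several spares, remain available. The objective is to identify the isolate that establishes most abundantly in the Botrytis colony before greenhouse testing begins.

Harvest each entire Botrytis colony for absolute qPCR of Clonostachys DNA. Include the overgrowth and the mycelium against the agar, but nothing beyond the colony outline. Overgrown fraction will be secondary, because it registers neither denser growth nor invasion from below.

1. Weigh, freeze and homogenize each harvest, then extract a weighed subsample.
2. Amplify a Clonostachys-specific target with equal copy number across isolates. Require no signal from Botrytis alone, and dilute extracts to check for inhibition.
3. Fit Cq = a + b × log10(copies) to tenfold standards, accepting about 90–110% efficiency.
4. Calculate copies per colony as 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/subsample mass).
5. Compare log10 totals, treating plates as replicates. A difference d represents a 10^d-fold change.

The evidence for concealed growth is limited and comes from Trichoderma, so spare plates will be sectioned vertically to see where Clonostachys grows. Sporulation will be recorded because spores add copies. A high total will not itself establish disease control.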